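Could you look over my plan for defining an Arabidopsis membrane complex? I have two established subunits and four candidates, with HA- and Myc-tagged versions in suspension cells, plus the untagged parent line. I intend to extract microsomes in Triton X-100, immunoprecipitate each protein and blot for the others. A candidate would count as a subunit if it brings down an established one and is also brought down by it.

I would change that rule. In the ER membrane protein complex (EMC) of insect-stage *Trypanosoma brucei*, real subunits often co-precipitate in just one direction. If your complex does likewise, you will reject members. Results vary between labs, so test your established pair first.

1. Solubilize membranes gently for native gels, which separate intact complexes. Try 1.5% digitonin and a 4–12% gel, which work for that EMC.
2. Divide one extract between a native blot and immunoprecipitations in both directions. Load 1% of the input, 3–10% of the eluate to confirm capture, and the rest to detect the partner.
3. Disregard native bands that either antibody also detects in untagged cells. Control the precipitations with cells lacking the tagged target and a blot for an unrelated protein.
4. If the established pair migrates together but precipitates one way, drop your requirement. If it works both ways, test one-way candidates by depleting an established subunit. Losing the candidate's native band while its protein persists supports membership.
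5. Run candidates beside an established subunit, lowering the detergent before you exclude any that lack a band.

Accept those that reproducibly co-migrate and specifically co-precipitate in either direction.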